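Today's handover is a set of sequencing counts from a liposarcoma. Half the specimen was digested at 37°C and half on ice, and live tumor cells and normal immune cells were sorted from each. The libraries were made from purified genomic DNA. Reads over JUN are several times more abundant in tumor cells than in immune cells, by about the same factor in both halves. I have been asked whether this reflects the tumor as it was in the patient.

These counts arise from fragments of chromosomes, so depth over a gene tracks how many copies the cells carry, once library size and sequence biases are accounted for.

Seeing JUN after a digestion did make me pause. When the readout is RNA, living cells can raise its abundance during preparation, and agreement with an ice-cold protocol does not clear it, because some stress transcription continues in the cold. Here we sequenced genomic DNA. However strongly the cells transcribed JUN in the tube, that added no copies of the gene. Labeling new RNA would answer nothing about these counts.

I will therefore call copy number as usual. I will remove duplicates, count reads in genomic bins, correct for GC content and mappability, and calculate log2 ratios of normalized tumor depth to immune cell depth. Then I will segment the ratios and estimate copies, allowing for purity and ploidy. If a well-supported elevated segment spans JUN, I will report an amplification in the patient's tumor, with the two halves providing confirmation.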